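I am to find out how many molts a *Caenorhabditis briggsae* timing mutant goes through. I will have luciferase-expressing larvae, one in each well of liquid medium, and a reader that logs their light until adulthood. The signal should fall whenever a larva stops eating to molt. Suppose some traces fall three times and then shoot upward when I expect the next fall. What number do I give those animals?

Writing "three" could hide an attempted molt. In *C. elegans lin-28; lin-46* double nulls in liquid, a rise replacing the fourth dip accompanies failed shedding of the pharyngeal cuticle. That link isn't established in *C. briggsae*, and vulval bursting raises the signal too, so I need to see the worms. I'll stop after the rise, recover them by well, and compare heads and vulvas with those of normally dipping platemates under differential interference contrast, looking for stuck mouth cuticle, a torn pharynx or vulval rupture. Until then, each goes down as three completed molts and a suspected defective one.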